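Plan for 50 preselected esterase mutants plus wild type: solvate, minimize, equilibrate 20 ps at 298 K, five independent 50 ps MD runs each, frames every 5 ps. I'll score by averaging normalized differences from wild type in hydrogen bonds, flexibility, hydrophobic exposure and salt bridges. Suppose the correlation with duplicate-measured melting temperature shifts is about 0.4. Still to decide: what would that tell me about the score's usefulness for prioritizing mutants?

A correlation of 0.4 accounts for about 16% of the variance in melting temperature shifts. With 50 mutants, the 95% interval is roughly 0.14 to 0.61, so the association is probably real but its strength is loosely pinned down. This assumes the score was fixed before seeing the measurements and that a couple of extreme mutants aren't driving it, which a scatter plot will show.

Do such short runs undermine the result? Fifty frames per mutant, covering 250 ps in total, capture only local relaxation and nothing of unfolding. That probably helps explain why the correlation is modest. However, the comparison with experiment already includes the cost of poor sampling, so it is no reason to discount the 0.4 further. Error in the duplicate melting temperatures would tend to lower the correlation, and only slightly if the shifts span several degrees.

For prioritizing, what counts is the gain from selection. Assuming roughly normal distributions, the top ten scorers would average about 1.4 standard deviations above the mean score, and therefore about 0.55 standard deviations above the mean shift. If shifts have a standard deviation of 3 °C, that is roughly 1.7 °C better than picking at random. About four of those ten would belong to the true top ten, against two by chance. For any pair of mutants, the score would choose the more stable one roughly 63% of the time.

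These figures apply to candidates preselected in the same way, and would need checking for another enzyme or an unfiltered library.

The score would be useful as a modest enrichment filter, roughly doubling my hit rate for the best mutants when expression capacity is limited. I should take a generous top slice and measure it, because the score cannot reliably pick a single winner or predict an individual shift.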